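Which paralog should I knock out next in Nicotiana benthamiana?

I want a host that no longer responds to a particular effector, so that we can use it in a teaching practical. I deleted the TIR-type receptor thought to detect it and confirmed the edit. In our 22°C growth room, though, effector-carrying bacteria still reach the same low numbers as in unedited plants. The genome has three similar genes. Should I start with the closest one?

The customary move is to stack paralog knockouts, but that treats redundancy as permanent when it may depend on your thermostat. In Arabidopsis Col-0, an rps4 mutant can fend off DC3000(avrRps4) normally at 22°C and be wholly susceptible at 24°C, which is where RPS4's contribution should be measured. Part of the cover comes from SNC1, a heat-sensitive Columbia gene. Not every lab gets that pattern, and those temperatures may not transfer to Nicotiana, so check your plants before spending months on editing.

1. Grow edited and unedited plants at 22°C and at 24°C, and keep them there through infection. This comparison matters most. Back-to-back runs will do if space is short.

2. Record the temperature among the leaves. Match plant age, day length, light and humidity, since differences could move the result too.

3. Give each genotype the effector strain and an empty-vector control. The Arabidopsis recipe of 5×10⁴ CFU/mL, sampled on days 0, 2 and 4, is a starting point to adapt.

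4. Take mean log10 CFU for the control minus mean log10 CFU for the effector strain. That is protection. Subtract the edited plants' value from the unedited plants' value to get the receptor's nonredundant share.

5. Read the pattern. Strong, equal protection calls for a slightly warmer retest. None in unedited plants means that you overheated them or the assay failed. Poor control growth in the mutant indicates heightened basal defense. Repeat any promising difference with a fresh sowing.

6. If you still need to identify the backup, test unedited plants, each single knockout and the receptor-paralog double at both temperatures. Warming does not remove every backup, so it may come to this.

Put the plant background and temperature beside every result, and in the class handout. Your existing line may already do the job in a slightly warmer room.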